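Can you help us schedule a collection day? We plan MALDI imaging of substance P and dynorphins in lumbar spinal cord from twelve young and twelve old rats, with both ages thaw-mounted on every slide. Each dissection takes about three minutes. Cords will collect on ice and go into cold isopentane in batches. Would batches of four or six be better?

Slide-to-slide variation is what people generally fear, but having both ages on each slide covers that.

I would look instead at the queue of biologically active samples. Such material keeps changing, even when chilled, and the longest wait costs the most. Refrigerated cattle blood is an example: its neutrophils start dying within hours, so a delayed tube can make a healthy animal's defences look weak.

In your cords, peptidases will probably be turning intact peptides into fragments. The first in a batch of six waits fifteen minutes longer than the last, so queue position could mask or mimic an age effect.

Smaller batches are unlikely to rescue this. In rat brain, even snap-freezing one minute after decapitation fails to preserve labile peptides, and heating first gives many of them two- to sixfold more signal. Schedule one animal at a time, moving each fresh cord straight into a 95 °C conductive stabilizer at a constant delay, as near one minute as you can manage. Freeze it after the full cycle. Because cord is an extrapolation, first compare a few heated and snap-frozen specimens. Intact peptides should rise as their fragments fall, and the dorsal horn must remain distinct at your resolution.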